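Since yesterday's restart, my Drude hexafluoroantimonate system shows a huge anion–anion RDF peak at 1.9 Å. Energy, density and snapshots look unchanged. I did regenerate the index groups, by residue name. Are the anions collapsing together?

Almost certainly not. The Sb-F bond length is about 1.9 Å, and grouping by residue name selects every atom in the anion, so your RDF now counts each antimony's own fluorines. The peak is huge because bonded distances hardly vary. A real collapse would also show in the energy and snapshots.

You only need to redo the analysis:

1. Make a group containing just the antimony cores, selected by atom name or type. Its size should equal the number of anions. If it's double that, a wildcard has probably caught the Drude particles too.
2. Recalculate the RDF of that group with itself. The 1.9 Å peak should vanish, leaving nothing below roughly 4.5 Å and a broad first shell further out.
3. Run the same selection on the trajectory from before the restart. The two curves should agree within noise.

Your current plot probably also has sharp peaks near 2.7 and 3.8 Å, which are the cis and trans fluorine pairs within one anion. If you want fluorine contacts between anions, explicitly exclude pairs in the same molecule.

Let the simulation carry on, but repeat any coordination numbers or other RDFs calculated with the new groups, as the cation selection will have changed too. Saving the selections in a script will keep them consistent at the next restart.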